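Does disabling part of an experiment guarantee a neutral control?

In studies of fly behaviour, it may not. Larvae expressing an inactive form of a neuron-silencing toxin can respond to pheromones at a level between normal and silenced animals. Indirect toxicity is suspected. Taking them as normal conceals part of the behavioural loss.

Nor need it in force imaging, where pulling lengthens a sensor's fluorescence lifetime. Removing one attachment ought to give the shortest reading, but can give a longer one than the intact sensor, possibly by altering its shape. The calculated force then has the wrong sign.

What these controls share is a lean towards the very outcome being sought.

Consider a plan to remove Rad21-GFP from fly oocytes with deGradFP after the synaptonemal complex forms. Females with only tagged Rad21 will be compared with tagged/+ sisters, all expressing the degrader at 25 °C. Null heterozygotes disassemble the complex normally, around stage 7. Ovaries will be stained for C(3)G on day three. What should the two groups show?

Here too the control retains part of the manipulation, and any movement it causes will shorten the measured difference. The wild-type allele is trusted to neutralise degradation, as the mutation was to neutralise the toxin and the missing anchor the sensor. Yet the sisters incorporate tagged subunits and then lose them. Both groups may disassemble early, leaving a gap small enough to dismiss.

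An assembled structure can be weakened by destruction of one allele's product even when the gene is haplosufficient. For Rad21, heterozygotes can show around half the full advance, although the explanation is open and not all laboratories agree. Test for this by scoring them as a partial-loss group. Use degrader-free siblings of each genotype as negative controls, and compare about 30 ovarioles per group by Mann-Whitney test, since shifts can be under one stage.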